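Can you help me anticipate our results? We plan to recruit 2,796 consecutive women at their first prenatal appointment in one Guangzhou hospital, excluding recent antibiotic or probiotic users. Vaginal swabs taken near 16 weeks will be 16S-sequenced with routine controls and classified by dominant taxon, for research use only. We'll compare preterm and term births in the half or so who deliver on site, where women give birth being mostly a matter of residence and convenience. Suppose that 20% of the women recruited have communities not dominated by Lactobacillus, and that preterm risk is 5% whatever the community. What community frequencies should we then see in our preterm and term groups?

If preterm risk is 5% in every community type, birth outcome tells you nothing about the community, so both groups should mirror the women who deliver on site. Losing half the cohort would shift that mix only if place of delivery were appreciably related to vaginal community. Here it mainly reflects residence and convenience, and the research-only results cannot steer anyone's care. To create a difference between preterm and term groups, retention would have to depend on community and outcome together, which is less plausible still. The loss essentially costs you precision.

About 1,400 on-site deliveries should give roughly 70 preterm and 1,330 term births, with about 14 and 266 women, respectively, lacking Lactobacillus dominance. Chance alone could put the preterm figure anywhere from roughly 11% to 29%, while the term figure should stay near 18% to 22%.

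You should therefore expect about 20% non-Lactobacillus-dominated and 80% Lactobacillus-dominated communities in both groups, differing only by sampling variation.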